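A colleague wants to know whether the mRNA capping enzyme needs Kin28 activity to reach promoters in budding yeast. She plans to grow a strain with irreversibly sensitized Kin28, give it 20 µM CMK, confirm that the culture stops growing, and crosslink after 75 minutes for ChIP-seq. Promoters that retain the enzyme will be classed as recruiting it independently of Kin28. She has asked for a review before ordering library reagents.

Phosphorylation does not stay down in a liquid culture given one dose of CMK. With sensitized Kin28, it falls within 15 minutes and has at least partly returned by 60–90 minutes, despite the covalent bond. Her crosslinking time lies in that recovery period, so a promoter could hold capping enzyme simply because Kin28 activity has resumed.

The growth check will not warn her. In practice these cells arrest in liquid even as phosphorylation returns. Arrest is adequate evidence that the strain responds, so she needs no extra plate test, but it cannot tell her the state of the kinase at harvest.

I recommend the following changes.

1. Add the parent strain and DMSO controls, so that effects of Kin28 inhibition can be separated from other effects of the treatment.

2. Run a pilot at the density intended for ChIP. Give both strains 20 µM CMK and blot polymerase II Ser5 phosphorylation and total Rpb1 at 0, 15, 60 and 90 minutes. Recovery is not seen equally in every lab, so her own strain should decide the matter.

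3. If a strain-specific drop lasts through 90 minutes, her original timing is acceptable. If it reverses, she must sample earlier. If nothing drops, she should check the allele, the CMK stock and the antibody.

4. Make 15 minutes the default crosslinking time. This is the most valuable change, and it needs only one dose.

5. If she also wants prolonged inhibition, try adding CMK every 20–30 minutes to both strains. Repeated dosing deepens arrest in practical experience, but whether it keeps phosphorylation suppressed remains open, so that arm needs its own immunoblot.

6. Save cells for a blot from each ChIP culture. Some phosphorylation can remain even early, so retained binding should be described as persisting under reduced Kin28 activity.

She should run the pilot now and build the main libraries from the 15-minute samples.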